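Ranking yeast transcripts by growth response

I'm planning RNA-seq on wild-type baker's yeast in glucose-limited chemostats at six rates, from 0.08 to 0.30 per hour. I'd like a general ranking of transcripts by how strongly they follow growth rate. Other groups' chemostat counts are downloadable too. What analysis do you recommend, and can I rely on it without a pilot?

Download those counts before ranking anything. For protein expression in E. coli and B. subtilis, growth slopes often differ between datasets, sometimes reversing, so a lone series cannot be trusted to give a general ranking. Whether that carries over to yeast mRNA isn't established, and comparing is how you find out.

Choose wild-type, steady-state series with at least a twofold growth range, aiming for plenty of conditions. Convert to transcript copy fractions and regress their natural logs on growth rate, one series at a time. Compare each gene's signs and the spread of its slopes. For genes found in most series, you can summarize slopes k and standard errors SE as Σ(k/SE²)/Σ(1/SE²). Make sure a small series with accidentally tiny errors isn't taking over.

The separate fits and comparison need no pilot, since they directly show whether your answer depends on the source. The formula gives you a weighted average of those sources, but its ability to predict another experiment is unproven. No number of conditions is known to suffice, either.

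Go ahead, rank the transcripts that agree, show all estimates for the rest, and flag one-series hits as unconfirmed.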